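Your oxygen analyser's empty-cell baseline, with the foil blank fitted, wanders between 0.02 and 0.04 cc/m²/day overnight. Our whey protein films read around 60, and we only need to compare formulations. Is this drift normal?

Yes, a wander that small is normal, and it won't affect your comparison. The whole swing is 0.02 cc/m²/day, about 0.03% of your reading of 60, and far below the variation between replicate films. It usually reflects overnight temperature changes and traces of oxygen getting past the seals. Subtract a baseline of 0.03 or use the usual zeroing routine, and carry on.

Your effort is better spent on humidity and thickness. Whey protein films become much more permeable as they take up water, so condition them all for at least 48 hours and test at the same settings, typically 23 °C and 50% RH. Measure each specimen's thickness at about five points and compare permeability, so that a thicker film isn't mistaken for a better formulation. Run at least three independently cast films per formulation, in mixed order, and let each reach a steady reading.

The baseline would only need attention if it climbed steadily from run to run or jumped well above its usual range. In that case, clean and regrease the seal, refit an uncreased foil, and check the carrier gas supply and fittings for leaks.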